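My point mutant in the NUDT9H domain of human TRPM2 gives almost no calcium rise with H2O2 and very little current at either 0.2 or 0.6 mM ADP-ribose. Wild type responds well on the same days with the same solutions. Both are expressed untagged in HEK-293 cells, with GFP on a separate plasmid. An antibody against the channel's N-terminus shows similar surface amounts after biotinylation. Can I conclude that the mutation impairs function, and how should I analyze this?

Blaming the construct design would wrongly dismiss a real mutant phenotype. This pattern can be artificial when human TRPM2 carries a C-terminal triple HA, which suppresses both responses despite surface delivery. In that case, one HA followed directly by a stop largely restores activity. Your channels are untagged, so the ordinary reading holds.

Compare calcium responses and peak current divided by capacitance across independent transfections, including mock cells, and present surface abundance alongside them. Report that the mutation impairs the function of channels at the membrane, consistent with defective gating.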